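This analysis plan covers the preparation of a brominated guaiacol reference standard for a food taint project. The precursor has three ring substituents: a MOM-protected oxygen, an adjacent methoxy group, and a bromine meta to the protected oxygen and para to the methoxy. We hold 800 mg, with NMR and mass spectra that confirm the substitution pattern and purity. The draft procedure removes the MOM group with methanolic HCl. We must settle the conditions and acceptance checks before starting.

We will retain methanolic HCl. The choice of acid becomes a concern when strong donors activate the carbon bearing bromine, particularly a para hydroxyl together with an ortho amino group. Protonation there is thought to release bromine, so that HCl gives debrominated and chlorinated material. Such substrates are better treated with acetyl bromide in methanol and isolated as hydrobromides.

Our bromine is meta to the emerging hydroxyl, and the ring has no amino group. The activating arrangement is absent, so there is no reason to change the acid.

The precursor will be stirred in methanolic HCl at room temperature until TLC shows that it has been consumed. We will then concentrate the solution and purify the neutral phenol if necessary.

Acceptance will require loss of the MOM signals in the proton NMR spectrum, retention of the aryl methoxy signal, and the expected mass with a 1:1 bromine isotope pair. Purity will be assigned by our routine procedure for standards, and yield will be calculated as the free phenol.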